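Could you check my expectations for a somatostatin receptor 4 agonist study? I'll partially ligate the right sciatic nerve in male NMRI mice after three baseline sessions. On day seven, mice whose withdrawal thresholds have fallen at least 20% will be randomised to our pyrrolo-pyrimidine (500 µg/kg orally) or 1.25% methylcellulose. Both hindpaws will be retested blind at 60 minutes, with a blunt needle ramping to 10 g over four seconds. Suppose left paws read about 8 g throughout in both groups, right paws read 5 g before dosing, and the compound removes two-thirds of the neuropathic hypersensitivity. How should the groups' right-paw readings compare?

I'll take the right paw's baseline to be about 8 g, like the left. Ligation has then lowered its threshold by 3 g, or 37.5%, comfortably past the entry criterion. Removing two-thirds of that deficit restores 2 g, provided nothing else in the procedure moves the reading.

I first wonder whether the methylcellulose does anything besides suspend the compound. It is essentially unabsorbed and has no expected analgesic action by mouth. Its viscosity could slow absorption somewhat, but 1.25% is an ordinary dosing vehicle, and I see no reason for it to trap a pyrrolo-pyrimidine. Restraint and gavage can produce stress analgesia, but that should largely fade within an hour and applies to both groups. The steady left paws also argue against appreciable general analgesia or motor impairment.

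Next I consider the needle, which could sensitise the paw with repeated contact or run out of range. It is blunt, and a few spaced applications should not injure the skin. At 2.5 g per second, withdrawals at 5, 7 and 8 g occur at 2.0, 2.8 and 3.2 seconds, all resolvable and below the ceiling.

Finally, I ask whether the controls could recover unaided. The ligature causes local inflammation as well as nerve injury, but that is part of the model and won't resolve in an hour on day seven. Selecting low readings can give a slight rebound on retesting, though it would affect both randomised groups and should be far smaller than 2 g.

I therefore expect right paws to read about 7 g with the compound and about 5 g with methylcellulose at 60 minutes. The treated mice remain about 1 g below their left paws, a 12.5% deficit compared with 37.5% in controls.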